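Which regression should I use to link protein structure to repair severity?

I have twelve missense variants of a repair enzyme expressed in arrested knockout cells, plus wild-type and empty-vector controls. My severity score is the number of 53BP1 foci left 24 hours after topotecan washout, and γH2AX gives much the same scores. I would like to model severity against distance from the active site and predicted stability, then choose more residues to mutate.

Check the severity scores before fitting anything. Some variants may shed both markers while their breaks remain, and the markers' shared pathway means that agreement cannot exclude this. If active-site variants behaved that way, your model would learn that the most harmful positions are tolerated.

Build the response variable from neutral comets on all fourteen lines, taking particular care to include the low scorers. Choose a dose with measurable, unsaturated tails, and collect before treatment, at washout and after 24 hours, with matched vehicle samples. Stain sister cultures at that same dose, and keep apoptotic-looking comets out of the means.

For each of three or more independent experiments, compute E(t) = treated mean tail moment − vehicle mean tail moment. Use E(24) as severity and report E(24)/E(0) beside it. With twelve variants, a simple linear model using your two predictors is plenty.

How often foci misorder variants is unknown, and there is no general correction factor. Plot foci against E(24) to find any discordant variants in your own panel before choosing new residues.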